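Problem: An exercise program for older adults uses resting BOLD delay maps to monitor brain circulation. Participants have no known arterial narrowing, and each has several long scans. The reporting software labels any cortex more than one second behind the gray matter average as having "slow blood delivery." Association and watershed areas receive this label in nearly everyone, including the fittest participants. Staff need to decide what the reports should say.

Explanation: These areas tend to be late in healthy brains, probably because their own vessels respond more slowly. Normal arterial arrival spans only around half a second. Even a blood pressure change felt everywhere at once can therefore produce apparent slow delivery.

Remedy: Relabel the finding as "most likely reflecting regional differences in hemodynamic response timing." Then verify it locally, since the evidence is thin, differs among labs, and may not extend to older people.

1. Apply spatial and then temporal independent component analysis to obtain local networks.
2. Within each, find every voxel's best-correlating shift against that network's time course, dropping weak matches.
3. Center each map and correlate it with the software's map where they overlap.

Modest but consistent positive correlations suggest that the delay accompanies local signals as well, so global signal regression will not clear it. Judge networks individually, because aligning them to the global map inflates agreement. Arterial disease can prolong both arrival and response, so unusually large or one-sided delays still warrant vascular assessment.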